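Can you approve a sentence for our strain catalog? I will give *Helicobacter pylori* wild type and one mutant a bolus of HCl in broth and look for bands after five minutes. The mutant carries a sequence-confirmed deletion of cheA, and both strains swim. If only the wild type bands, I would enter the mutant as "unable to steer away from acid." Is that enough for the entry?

Yes. A missing band misleads when a mutant has lost a receptor but keeps a working signaling pathway, as with tlpB deletions, which still flee acid within seconds. Your deletion removes CheA, the kinase through which all the chemoreceptors signal to the flagellar motor. No remaining receptor can steer these cells, however the acid is delivered and whenever you look.

Run the bolus comparison as planned. Expect a band from wild type and none from ΔcheA, and enter your sentence in the catalog as written.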